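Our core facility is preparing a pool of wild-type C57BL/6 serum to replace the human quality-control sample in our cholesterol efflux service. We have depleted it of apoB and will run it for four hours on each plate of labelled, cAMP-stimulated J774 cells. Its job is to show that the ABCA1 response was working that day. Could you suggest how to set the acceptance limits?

Give that job to lipid-free apoA-I, and require its efflux to rise severalfold with cAMP. Your mouse pool could pass even if induction failed completely. Expect it to yield around 10-12% efflux, with just 1 point or so (0-2) owed to ABCA1. Limits modelled on the human control could assume several times too much dependence on the transporter.

That estimate comes from a single laboratory, so characterise your own pool:

1. Prepare labelled cells with and without 16-18 hours of 0.3 mM cpt-cAMP.
2. Expose at least three wells of each to the pool, at 2% serum equivalent, for four hours.
3. Express medium counts as a percentage of medium plus cell counts, and deduct each condition's serum-free blank.
4. Record both totals and the stimulated-minus-unstimulated gap, even when it is negative.
5. Obtain the gap's standard error from the standard deviations and well counts as sqrt(s1²/n1 + s2²/n2).

Repeat this over several days. The pool can then monitor drift in total efflux, but a tiny gap alone should never fail a plate.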